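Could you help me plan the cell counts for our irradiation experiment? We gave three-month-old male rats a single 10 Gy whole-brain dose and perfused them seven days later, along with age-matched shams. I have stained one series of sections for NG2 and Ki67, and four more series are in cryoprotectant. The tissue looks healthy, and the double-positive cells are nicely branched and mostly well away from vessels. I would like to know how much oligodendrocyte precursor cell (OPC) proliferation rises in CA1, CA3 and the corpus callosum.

Before you count, stain a spare series with Iba1 added. Dividing microglia can label for NG2 even in healthy-looking tissue, and most keep their branches. Avoiding vessels removes pericytes but leaves these cells in your count. At your dose, age and time point, expect roughly eight times as many dividing microglia as in shams, even if total microglial density falls. OPCs respond too, but NG2 and Ki67 alone will tend to exaggerate their response.

1. Label Ki67, NG2 and Iba1 together in both groups. Do not substitute CD68, which is undetectable in many microglia.
2. Collect confocal stacks at steps of about 0.5 µm. Accept a marker only when it surrounds the Ki67+ nucleus, because NG2+ processes often lie against microglia.
3. Score every Iba1+ cell as a microglial cell or macrophage, whatever its NG2 signal. Score nonvascular NG2+/Iba1− cells as presumptive OPCs. This is the step that matters most.
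4. Stain another series for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should express PDGFRα.
5. For each group and region, calculate c, the fraction of NG2+/Ki67+ cells that are Iba1+. How often dividing microglia carry NG2 is not well established, so you need your own values.
6. Multiply the uncorrected NG2+/Ki67+ fold change by (1 − c_irradiated)/(1 − c_sham) to obtain the OPC fold change.
7. Report dividing presumptive OPCs and dividing Iba1+ cells per cubic millimeter, keeping the three regions separate and stating the age and time point.

The correction will probably matter more in CA1 and CA3, since dividing OPCs are normally about ten times sparser in gray matter. Blind your counters, but remember that two people can agree perfectly while including the same microglia. Finally, describe the outcome as a change in proliferation, because these counts cannot establish a larger OPC population or new oligodendrocytes.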